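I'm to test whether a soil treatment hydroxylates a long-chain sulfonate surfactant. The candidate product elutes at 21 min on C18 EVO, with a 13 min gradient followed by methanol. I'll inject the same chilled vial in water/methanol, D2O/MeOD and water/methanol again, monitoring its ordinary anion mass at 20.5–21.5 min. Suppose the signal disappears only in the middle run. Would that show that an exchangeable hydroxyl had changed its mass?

Decay in the vial is the first objection I'd expect, but a signal that returns in the third injection would rule it out.

What bothers me is that I'd be reading an absence at one mass and one time as a change of mass, when the eluent swap could change either. Time is especially insecure after a gradient has levelled off. Solvent differences that a steep gradient probably hides can show there, by a mechanism nobody has pinned down.

My candidate sits eight minutes into that level stretch. It could have no hydroxyl at all, perhaps being an isomeric ether, and still vanish from the window. I would then credit the treatment with a product I had never demonstrated.

I have to allow for the known behaviour of surfactants with a polar head and long apolar tail: in D2O/MeOD they can come out of the hold up to about 10 min ahead of time, sharpened, near the gradient's end. I can't tell beforehand whether this product will. I'll therefore record full scans and targeted MS/MS from 11 min to well past 21 min, covering both the ordinary anion and the one 1.00628 heavier, and inspect 13–16 min first. The parent surfactant will go through both eluents as a standard. Only a positively located peak with corresponding fragments will count. The heavier mass would support one hydroxyl, while an unchanged mass would argue against it.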